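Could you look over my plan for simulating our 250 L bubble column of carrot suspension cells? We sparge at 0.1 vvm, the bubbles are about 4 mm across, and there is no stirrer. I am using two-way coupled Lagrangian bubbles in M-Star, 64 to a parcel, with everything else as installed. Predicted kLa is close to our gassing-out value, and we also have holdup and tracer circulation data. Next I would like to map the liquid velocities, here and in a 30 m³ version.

Check the third-law coupling exponent, n, before making those maps. Parcel force scales as N^n for N bubbles, and M-Star's default has been 0.5, so your 64 bubbles push like eight. Expect to be missing about half the circulation. Your kLa can still agree because lingering bubbles add interfacial area.

1. Rerun with n = 1, which should recover individual-bubble velocities in the small column. Then use the smallest parcels your budget allows.

2. Compare time-averaged velocity, holdup and kLa separately with an N = 1 case, scaled down if necessary.

3. At 30 m³, full coupling may be unstable. Watch the free surface and look for local gas fractions above one. If needed, try n = 0.9, which transmits a fraction N^(n−1) of the force, about two thirds for your parcels.

4. With any reduced exponent, run several parcel sizes and fit mean velocity as U = U₁N^β. Treat U₁ as a rough estimate of individual tracking.

5. Test the final N and n together against circulation and holdup measured at the relevant scale.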